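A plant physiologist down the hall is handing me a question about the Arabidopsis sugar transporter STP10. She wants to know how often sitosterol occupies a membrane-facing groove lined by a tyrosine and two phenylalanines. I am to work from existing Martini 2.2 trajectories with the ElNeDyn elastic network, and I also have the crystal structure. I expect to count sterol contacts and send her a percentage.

In monoamine transporters modeled this way, a tyrosine flips outward and cholesterol binding changes considerably. Whether STP10 behaves similarly is an open question, but a flip could skew my percentage. Before restraining anything, I will plot each bulky groove residue's tip-to-core distance against the crystal structure mapped to beads. If orientations hold, I will report the count. Otherwise, I will compare inward and flipped frames. If their occupancies differ or either is scarce, I will consult atomistic evidence, leave the residue free if it turns there too, and otherwise report runs with and without an inward restraint.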